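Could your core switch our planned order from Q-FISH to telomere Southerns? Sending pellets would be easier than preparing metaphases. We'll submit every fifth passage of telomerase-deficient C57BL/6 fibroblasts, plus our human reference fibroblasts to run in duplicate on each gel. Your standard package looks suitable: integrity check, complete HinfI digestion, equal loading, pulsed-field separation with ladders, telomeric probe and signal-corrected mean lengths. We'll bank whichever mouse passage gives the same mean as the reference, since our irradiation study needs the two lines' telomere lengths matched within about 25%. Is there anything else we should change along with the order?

A telomere Southern measures the terminal restriction fragment, which contains the telomeric repeats plus the DNA between them and the nearest cutting site. That works well for following shortening within a human cell line, because the extra DNA, typically a few kilobases, stays roughly constant and cancels out of comparisons. It should likewise cancel between your mouse passages. Your banking decision, however, compares mouse with human, and their subtelomeric sequences and HinfI sites differ. Equal fragment lengths need not mean equal telomeres.

The difference could matter at the length you want to match. For illustration, if both lines gave 9 kb fragments, with 3 kb of flanking DNA in one and 6 kb in the other, their repeat tracts would be 6 kb and 3 kb. They would look matched while differing twofold. The actual offsets for your lines are unknown, but with a 6 kb tract, a difference of only about 1.5 kb would use up your whole tolerance.

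The package handles the other likely problems. Pulsed-field separation resolves long C57BL/6 fragments, the integrity check guards against degradation, and signal correction accounts for longer tracts binding more probe. Duplicate references control gel variation. None of these removes the flanking DNA, and even complete digestion cannot cut where there is no site. Q-FISH avoids this problem because its signal comes from the repeats themselves, which have the same sequence in both species. It also shows chromosome ends with very little signal, which can influence radiation sensitivity in telomerase-deficient cells.

Please keep the Q-FISH order, with the human reference prepared and hybridized alongside the mouse passages in each batch, and bank the passage whose mean telomere signal matches it within your 25% limit. Pellets would save preparation time, but Southerns alone could select the wrong passage with nothing on the gel to warn you.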